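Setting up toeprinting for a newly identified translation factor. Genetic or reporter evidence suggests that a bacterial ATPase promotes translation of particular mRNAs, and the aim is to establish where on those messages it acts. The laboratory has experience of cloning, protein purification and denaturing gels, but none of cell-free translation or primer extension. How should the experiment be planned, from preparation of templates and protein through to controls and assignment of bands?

I would use a commercial PURE system with a fluorescent primer, comparing each message with and without the ATPase. PURE should lack your factor, so a pause that disappears on adding it marks a candidate site. Establish the method first on a well-translated control template.

Make PCR templates with a T7 promoter, the native leader and the region implicated by your reporters, for two or three responsive messages and one unresponsive one. Place Cy5 primers 60 to 150 nucleotides downstream of the suspected sites. Purify the wild-type protein and a hydrolysis-deficient Walker B mutant by affinity and gel filtration. The mutant may be toxic, so repress it until induction. Check ATPase activity, and incubate each with RNA to exclude RNase contamination, since cleavage mimics toeprints.

Run 5 µl reactions with 0.1 to 0.5 pmol template and 0, 0.2, 1 and 5 µM factor for 15 to 30 minutes at 37 °C. Add 1 to 2 pmol primer, dNTPs and AMV reverse transcriptase for another 15 minutes, without heating to anneal. Hydrolyse the RNA with alkali, neutralise, extract and precipitate, then run a 6% urea sequencing gel. Cy5 tolerates alkali poorly, so keep that step brief or use RNase instead.

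Include RNA alone and RNA plus factor to identify ribosome-independent stops, a storage buffer control, and 50 µM retapamulin or thiostrepton to mark initiation. Run the mutant alongside buffer and wild type, because a site where ribosomes fall off may give no band unless they are trapped there. Such trapping can work for the ribosomal ATPase EttA, but needs testing for yours. The mutant can also inhibit generally, so try less if it gives only a start codon band.

Assign bands against a dideoxy ladder made with the same primer. Counting the first base of the P-site codon as +1, the toeprint falls at +16 or +17, which the start codon control confirms. Quantify bands as a fraction of lane signal over three experiments, then mutate the candidate site and retest it in the reporter. Toeprint that template with buffer, wild type and mutant too, accepting a band as site-specific only if it disappears under the same treatment.

If the signal is weak, switch to a phosphorus-32 label. If the factor has no effect on either toeprints or protein yield, try S30 extract from the deletion strain, which may supply a missing partner.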